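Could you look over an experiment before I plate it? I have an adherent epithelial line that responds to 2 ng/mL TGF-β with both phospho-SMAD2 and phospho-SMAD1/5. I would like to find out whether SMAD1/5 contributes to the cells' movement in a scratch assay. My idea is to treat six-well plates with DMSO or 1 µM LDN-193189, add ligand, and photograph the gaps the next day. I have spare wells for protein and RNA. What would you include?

I would add a condition containing your 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542. Your present treatment shuts down BMP-induced SMAD1/5 phosphorylation but leaves part of the TGF-β-induced signal. If the scratches closed normally, that leftover activity could be the reason.

Drug-bound ACVR1 may still hold SMAD1/5 where TGFBR1 can phosphorylate it, although this is unproven. Light inhibition of TGFBR1 clears what is left and largely spares SMAD2, which is less sensitive. Here is how I would use your spare wells.

1. Find when phospho-SMAD1/5 is strongest, probably around an hour, and collect protein then. By the time you photograph the gaps, it may have faded without any drug.
2. Set up a no-ligand well, then TGF-β with DMSO, each inhibitor separately, the pair across several low SB-431542 doses, and 10 µM SB-431542 to silence both branches. Test BMP4 with and without LDN-193189 to check your stock.
3. Blot both phosphoproteins, correct for loading, and work out (inhibited − unstimulated) / (TGF-β alone − unstimulated). I cannot tell you what fraction LDN-193189 will leave, because the evidence is only qualitative.
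4. Take forward the smallest SB-431542 dose that, in the pair, brings phospho-SMAD1/5 to baseline with phospho-SMAD2 nearly intact. My suggested range comes from a few mammary lines, so yours may differ. Endothelial cells, which use ACVRL1, would need separate validation.
5. Check that ID1 and ID3 induction collapses while JUNB still rises. Back off the SB-431542 if JUNB suffers.
6. Run the scratches with vehicle, both single drugs and the pair. Follow up with a SMAD1/SMAD5 double knockout if you can, as a partial knockdown may miss the effect.

Even if LDN-193189 alone slows closure, rely on the blot to say whether phosphorylation was eliminated. Some behaviors yield to a partial block.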